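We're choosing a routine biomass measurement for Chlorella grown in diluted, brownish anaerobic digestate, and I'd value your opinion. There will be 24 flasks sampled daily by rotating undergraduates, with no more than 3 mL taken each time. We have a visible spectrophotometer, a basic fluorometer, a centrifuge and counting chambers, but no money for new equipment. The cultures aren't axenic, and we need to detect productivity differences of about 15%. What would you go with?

I'd use OD750 on washed cells, backed by occasional counts. Washing removes most of the brown color, 750 nm avoids chlorophyll absorption, and the method holds up well with changing operators.

1. Swirl the flask thoroughly and take two 1 mL samples at the same time each day.
2. Spin at about 3,000 to 5,000 g for 5 minutes, remove the supernatant without disturbing the pellet, and resuspend in 1 mL of saline.
3. Read at 750 nm, diluting to stay below about 0.5. Subtract an identically treated uninoculated digestate sample, because particles pellet too.
4. Twice a week, use the remaining 1 mL to count about 400 cells per flask from each treatment, and look for bacteria and clumps.
5. Calibrate against dry weight using a spare larger culture, and again at harvest.

The main weakness is that bacteria and debris also scatter light. Clarify the digestate beforehand, and if OD and counts diverge, add methanol-extracted chlorophyll as an algal check, remembering that pigment per cell varies with light and nitrogen. I'd skip routine in vivo fluorescence, which digestate distorts, and daily counts would be too laborious and operator dependent.

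For a 15% difference, use about six flasks per treatment, which is adequate if variation between flasks is around 8% or less. Calculate productivity from slopes over several days, rotate flask positions, and have each student sample every treatment.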